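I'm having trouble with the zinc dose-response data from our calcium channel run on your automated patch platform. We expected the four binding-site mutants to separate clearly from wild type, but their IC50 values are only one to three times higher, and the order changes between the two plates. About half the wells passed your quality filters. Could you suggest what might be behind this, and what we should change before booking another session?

Most likely, any differences between the mutants are smaller than the assay's variability, so I wouldn't trust the ranking. My first suspect is calcium current rundown, which mimics inhibition during cumulative additions and can pull IC50 values together. Next come small or leaky currents, then inconsistent free zinc. A 50% pass rate is not unusual in itself.

Before rebooking, compare wild type between plates and check any vehicle-only wells for decline. Refit with rundown correction, keeping cells with stable seals and currents above roughly 200 pA, and check whether failures cluster by construct or plate position.

Next time, spread all five constructs across at least three plates, with time-matched vehicle wells. Include about 4 mM MgATP internally, wait for a stable baseline and, if rundown persists, use one zinc concentration per well. Prepare zinc freshly in solution free of phosphate and chelators, and wash out any high-calcium seal enhancer. Keep the charge carrier and voltage protocol fixed, since both affect zinc potency.

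The shifts may also be truly small, because pore block can mask the loss of another site. I'd first compare wild type with a combined site mutant by manual patch, about five cells each. Clear separation would justify another session and give you a positive control.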